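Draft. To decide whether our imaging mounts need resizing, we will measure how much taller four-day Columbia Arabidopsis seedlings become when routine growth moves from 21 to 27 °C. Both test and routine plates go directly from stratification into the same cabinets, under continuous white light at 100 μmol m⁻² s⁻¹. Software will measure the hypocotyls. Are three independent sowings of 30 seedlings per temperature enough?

Comments. Observer bias is little concern, because software does the measuring.

One cue is being tested at a fixed level of another, which can conceal much of a potential response. Indeed, at this brightness CRY1 largely masks warm elongation in young seedlings. A study of their capacity to respond would need dimmer light, cool pre-growth or short days.

Your question, though, is how tall they grow under precisely these conditions. Any masking will occur equally in routine use, so a small difference is the correct answer, and ordinary replication will serve.

1. Keep the lighting and schedule.
2. Run the three sowings of 30 per temperature.
3. Compare the mean and spread of absolute lengths with what the mounts accept.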